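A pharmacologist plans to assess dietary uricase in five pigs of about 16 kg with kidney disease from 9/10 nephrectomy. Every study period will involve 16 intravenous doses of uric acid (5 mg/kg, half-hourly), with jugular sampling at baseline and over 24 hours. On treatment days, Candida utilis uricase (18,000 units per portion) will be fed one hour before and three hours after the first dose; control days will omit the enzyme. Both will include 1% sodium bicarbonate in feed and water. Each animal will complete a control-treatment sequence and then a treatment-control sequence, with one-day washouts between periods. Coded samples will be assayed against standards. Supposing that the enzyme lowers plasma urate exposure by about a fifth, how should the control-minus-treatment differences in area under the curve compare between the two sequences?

Each pig runs control, treatment, treatment, control, so the two comparisons have different histories. The first control follows no dosing, whereas the second follows an enzyme day. Persistent uricase would lower that last control and shrink the second difference. However, this large protein is not appreciably absorbed and acts in the gut, where it is digested and carried onward. Halving the difference would require roughly half its effect to survive nearly two days after feeding, which is unlikely. Negligible absorption also means that treatment samples should not lose extra urate in the tube.

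Residual urate would instead raise later curves. Yet pigs retain their own hepatic uricase after nephrectomy and clear a urate load over hours. The last injection comes at 7.5 hours, leaving roughly 40 hours before the next period. Even a generous assumed half-life of six hours would leave only about 1%, and the baseline samples will reveal any accumulation.

Drift in renal function would not cancel within a sequence, since steadily rising exposure would reduce the first difference and enlarge the second. It would take drift of several percent per period to matter, which is unlikely to be sustained over about a week in stable animals. Averaging the reversed sequences cancels linear drift, and bicarbonate is common to both conditions.

The control-minus-treatment differences should therefore be positive and similar in both sequences, each about a fifth of the control area under the curve. The one-day washout should suffice, with any modest mismatch most likely reflecting ordinary variation among five pigs.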